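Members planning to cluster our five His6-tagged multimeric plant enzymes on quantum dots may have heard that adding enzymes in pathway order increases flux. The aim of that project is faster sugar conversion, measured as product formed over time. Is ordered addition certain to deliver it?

No, but it is the best bet. It beats premixing for E. coli glycolytic enzymes on nanoplatelets, where reverse order does worse. Results vary between labs, and our system needs its own check.

1. Add enzymes in pathway order, 10 minutes apart, mixing gently.
2. Precede each with a fifth of the dots, because portioning helps that bacterial cascade on 4 nm dots.
3. Prepare ordered, reversed and premixed versions independently three times, matching amounts and incubation, to reveal ordinary variation.
4. Adopt ordering only when its gain over premixing exceeds that variation.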